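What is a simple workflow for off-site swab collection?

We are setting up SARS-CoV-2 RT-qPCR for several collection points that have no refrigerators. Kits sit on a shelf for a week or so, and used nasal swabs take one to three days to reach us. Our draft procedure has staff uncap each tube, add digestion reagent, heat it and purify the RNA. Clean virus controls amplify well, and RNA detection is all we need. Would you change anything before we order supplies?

Best answer: Move the digestion reagent into the tube before it leaves your laboratory. Your draft lets nasal RNases work throughout the trip and makes staff uncap infectious samples. Clean controls hide the degradation because they lack nasal fluid.

Dispense 1 mL of nuclease-free water containing 0.4 mg/mL proteinase K per tube. It stays active at room temperature without buffer or additives, so give it a two-week expiry. Swabs go directly in, and their viral RNA should hold for about three days. On arrival, leave the caps on and incubate at 37°C for 30 minutes, followed by 75°C for 30 minutes. Then extract. Keep infectious-sample precautions until inactivation is validated with your tubes and heater.

These storage limits rest on little evidence, hot transport is untested, and any sensitivity gain over adding enzyme later is unmeasured. Check shelf life by letting dilutions of stored and fresh enzyme digest BSA for an hour and comparing loss of the 66 kDa gel band. Validate with paired patient swabs, and collect separately for culture or antigen tests.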